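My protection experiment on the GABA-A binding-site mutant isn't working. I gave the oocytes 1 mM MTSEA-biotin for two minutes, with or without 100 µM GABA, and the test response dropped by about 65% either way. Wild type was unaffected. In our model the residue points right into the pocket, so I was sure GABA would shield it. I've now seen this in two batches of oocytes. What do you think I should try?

Try much less reagent and measure rates. Two minutes at 1 mM probably drives the reaction to completion in both conditions, with 65% being the effect of full modification. GABA only slows labelling, because the site is empty part of the time, so even tenfold protection could be invisible at that endpoint.

Start with 10 µM MTSEA-biotin in applications of five to ten seconds, diluted just before use from a DMSO stock. First get test responses at about the mutant's EC50 stable to within 10%, then alternate reagent, washout and test pulses. Adjust the concentration until the decline takes five or six applications, and fit it against cumulative exposure. Repeat with GABA present, starting it just before the reagent and continuing until the reagent has cleared. Use about five oocytes per condition and compare second-order rate constants. Finish each with your original high dose alone, which should bring both groups to the same plateau.

The next possibility is that 100 µM GABA doesn't occupy the mutant site enough. Binding-site cysteines can shift the EC50 tenfold to a hundredfold or more, so measure a concentration-response curve before the protection runs and use a near-saturating dose, around ten times the EC50. Run that dose without reagent too, to find how long desensitisation takes to recover, since incomplete recovery looks like modification and can hide protection.

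If the rates still match, try the competitive antagonist gabazine, after checking that it still blocks the mutant. It is larger than GABA and doesn't drive the same gating movements. Slowing by both ligands supports a position in the pocket, whereas slowing by gabazine alone suggests the rim. An activating concentration of pentobarbital, which binds elsewhere, helps show whether a rate change comes from gating.

Only if neither ligand slows a well-resolved time course, while a known pocket mutant such as α1 F64C shows protection in your hands, would I revisit the model.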